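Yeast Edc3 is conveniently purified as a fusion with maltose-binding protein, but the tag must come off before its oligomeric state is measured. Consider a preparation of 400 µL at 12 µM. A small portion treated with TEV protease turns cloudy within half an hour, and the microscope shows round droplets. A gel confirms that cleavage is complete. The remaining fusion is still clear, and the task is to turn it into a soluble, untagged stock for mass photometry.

Screen arginine on small cleaved aliquots, adding it within an hour of the droplets appearing. Condensates of Edc3, like those of Pat1, resist salt and glycerol but dissolve in arginine, which may compete for contacts that ionic screening leaves intact. They also form below 1 µM, so a severalfold dilution leaves them in place. Adding salt, diluting and spinning can therefore send the protein out with the pellet. Timing matters because day-old condensates need more arginine than hour-old ones, and fibrillar material may never return to solution.

The following amounts are starting points.

1. Keep the bulk tagged. Cleave aliquots at the intended working concentration in 25 mM HEPES pH 7.5, 150 mM NaCl and 0.5 mM TCEP.
2. Add pH-adjusted arginine to 0, 50, 100, 250, 500 and 750 mM, keeping protein concentration equal. Include high-salt and glycerol tubes.
3. Inspect each by microscopy, reserve an unspun portion, and spin the rest. Run equal volumes on a gel. For the cleaved protein, soluble fraction = supernatant band intensity ÷ unspun band intensity.
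4. Choose the lowest concentration giving nearly complete recovery. Confirm that TEV works in it, then cleave the bulk with arginine already present. Retain it through chromatography and clarification, since removal can restart condensation.
5. Alternatively, if a trial pellet redissolves, cleave without additive, pellet promptly, rinse briefly and resuspend immediately in arginine. A more concentrated stock may need more. Clarify, saving every fraction until the protein is located.
6. Measure that day. Dilute just before acquisition, and match residual arginine in the blank and calibrants.

A clear solution does not prove native folding. Check mass, aggregates and, ideally, binding against protein that never condensed. Compare two residual arginine concentrations, because it may weaken native oligomers. The support for this approach comes from imaging a few proteins, so let your own gel establish the yield.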